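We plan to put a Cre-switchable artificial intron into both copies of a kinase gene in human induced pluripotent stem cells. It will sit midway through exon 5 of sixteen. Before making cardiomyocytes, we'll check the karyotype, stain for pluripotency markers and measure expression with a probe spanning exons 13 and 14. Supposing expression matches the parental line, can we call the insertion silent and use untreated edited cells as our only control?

You would be changing splicing at one place and measuring the message at another. An assay reports only the stretch it covers, so a transcript with a piece missing elsewhere scores as whole for as long as it survives.

The piece at risk here is the second half of exon 5. An artificial intron's donor can splice straight to the next native exon, taking that half out along with the cassette. In an affected mouse allele, this can happen to some transcripts without Cre and essentially all with it. Your probe would count them, so a partly impaired control could pass as normal and make the kinase seem less important than it is. For your cells this is only a suspicion. Reports from human lines are mixed, and nobody knows how many genes behave this way.

A match would therefore show only that RNA containing exons 13 and 14 is normally abundant. Add an assay joining the second half of exon 5 to exon 6, and run both on parental, untreated and Cre-treated cells. Express each as 100 × 2^(−ΔΔCt) percent of parental. A lower local value supports skipping, which you can confirm by sequencing products amplified from exon 4 to exons 6 and 7. Keep the parental line as a second control. Before editing, also make sure that the exon length beyond the insertion isn't a multiple of three, and that losing it brings an early stop.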